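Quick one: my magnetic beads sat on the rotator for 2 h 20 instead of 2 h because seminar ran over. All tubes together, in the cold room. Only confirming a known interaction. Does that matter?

No, that's fine. Two hours is a convenient convention, and IPs routinely bind for anywhere from an hour to overnight at 4 °C. Your tubes stayed cold and all got the same extra 20 minutes, so the controls remain comparable. Note the actual time and carry on with your usual washes and elution.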